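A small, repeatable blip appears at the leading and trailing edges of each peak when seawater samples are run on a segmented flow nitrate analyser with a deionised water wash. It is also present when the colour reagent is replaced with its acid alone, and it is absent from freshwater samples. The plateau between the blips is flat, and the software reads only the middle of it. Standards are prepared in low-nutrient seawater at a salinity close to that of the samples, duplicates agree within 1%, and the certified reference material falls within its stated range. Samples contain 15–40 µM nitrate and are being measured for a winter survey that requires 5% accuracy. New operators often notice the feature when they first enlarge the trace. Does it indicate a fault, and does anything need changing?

There is no fault, and nothing needs changing. The blips are a refractive index effect, often called schlieren. Where seawater meets the deionised wash, the salinity gradient briefly bends light in the flow cell, which the detector registers as absorbance. That is why they persist without colour reagent and are absent from freshwater samples.

The software reads the flat plateau, clear of both boundaries, and the matched standards take care of salt effects on the calibration. The duplicates and reference material support the 5% accuracy required.

Carry on with the survey, checking as usual that the reading window stays centred after pump tubes are replaced. An annotated trace in the operating procedure will save new operators the worry.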